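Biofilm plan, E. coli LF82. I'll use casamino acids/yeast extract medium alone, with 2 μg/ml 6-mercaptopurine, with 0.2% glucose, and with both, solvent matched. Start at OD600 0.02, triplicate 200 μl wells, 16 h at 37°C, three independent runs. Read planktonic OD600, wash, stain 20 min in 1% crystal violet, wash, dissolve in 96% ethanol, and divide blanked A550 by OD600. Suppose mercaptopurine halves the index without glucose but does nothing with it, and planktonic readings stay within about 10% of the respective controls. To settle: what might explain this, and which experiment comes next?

Crystal violet stains attached cells and matrix, while OD600 roughly tracks suspended biomass. With OD600 within 10%, a halved index means that raw A550 has fallen to about 45–55% of control. Could altered shape or polysaccharide be distorting the denominator? It would have to conceal a roughly twofold loss of growth while leaving turbidity almost unchanged, which is unlikely. Less attached matrix would itself be a real biofilm effect.

Mercaptopurine therefore reduces biofilm with little effect on growth yield, and glucose removes that sensitivity. As a purine analogue, it may disturb nucleotide pools and c-di-GMP signalling, reducing adhesin or matrix production. Glucose lowers cAMP-CRP activity, which could switch off the sensitive pathway or change drug uptake or activation.

Next, repeat the four conditions with and without cAMP at roughly 1–5 mM, buffering all media because glucose fermentation acidifies them. If cAMP restores inhibition in glucose, catabolite repression is implicated, and cyaA and crp mutants can test that further. If glucose still protects, examine purine salvage and nucleotide pools.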